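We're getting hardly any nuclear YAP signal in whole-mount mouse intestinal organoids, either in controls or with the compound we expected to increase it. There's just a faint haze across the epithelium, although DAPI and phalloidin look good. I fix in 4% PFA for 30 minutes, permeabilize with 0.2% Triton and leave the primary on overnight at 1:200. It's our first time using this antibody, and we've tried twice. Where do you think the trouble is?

My best bet is that the antibody isn't detecting YAP under these conditions, since even controls should show clear cytoplasmic staining and some positive crypt nuclei. DAPI and phalloidin are small, so they don't prove antibodies get in.

The quickest test is to stain sparse and confluent mouse cells on coverslips with your current protocol, alongside a secondary-only control. Sparse cells should have bright nuclei.

- If the coverslips fail, suspect the antibody or dilution. Check mouse reactivity, the secondary, and that it isn't against phospho-S127 YAP, which is mainly cytoplasmic. Try 1:50 and 1:100, or switch to Cell Signaling's rabbit clone D8H1X.
- If only the organoids fail, suspect penetration. Remove Matrigel with cold recovery solution before fixing, permeabilize in 0.5% Triton for an hour, and rock in primary for 48 hours at 4°C. BSA-coated tips reduce losses.
- If the secondary-only organoids are equally hazy, you're seeing background. Block in 5% serum, wash three times for an hour each, and use a far-red secondary.

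Include organoids one day after splitting as a positive control, since nuclear YAP declines after roughly three days. Image single confocal planes, because projections obscure nuclear signal. Fix a few directly in the dome too, since cold recovery can shift YAP.

If whole mounts stay poor, use paraffin sections with citrate retrieval, and check the compound by qPCR for Ccn1, Ccn2 and Ankrd1. Dose a day after splitting for that, in case it only sustains YAP that is already active.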